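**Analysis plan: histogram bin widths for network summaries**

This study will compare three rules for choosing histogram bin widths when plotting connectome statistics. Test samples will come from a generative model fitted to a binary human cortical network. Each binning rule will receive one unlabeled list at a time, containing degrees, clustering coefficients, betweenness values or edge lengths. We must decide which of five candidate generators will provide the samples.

These samples arise when a generator places edges between regions, a statistic is computed for each node or edge, and the values are collected without their labels. The usual fit score, max(KS), compares just such collections. It becomes misleading when read as evidence about anatomy or wiring rules, since human connectome models can score well with hubs and long edges in the wrong places.

Here, each binning rule sees a single unlabeled list. Reassigning those values to different regions leaves every bin width and count unchanged, so a match of distributions is the whole requirement.

We will generate networks with the empirical nodes and edge count. For each of the four statistics, we will find the largest gap between the generated and empirical cumulative distributions, and take the greatest of the four gaps as max(KS). Each generator will be tuned to minimize this value and then run 100 times. The generator with the lowest mean score will supply the samples for all three binning rules.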